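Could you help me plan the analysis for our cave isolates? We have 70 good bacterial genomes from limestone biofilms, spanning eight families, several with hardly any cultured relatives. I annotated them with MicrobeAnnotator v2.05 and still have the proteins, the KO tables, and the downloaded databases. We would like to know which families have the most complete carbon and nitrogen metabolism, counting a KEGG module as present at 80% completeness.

The most important job comes before you count modules. Some KOfam profiles rest on too few sequences to have a bit score threshold, and your version of MicrobeAnnotator takes any match to them, no matter how poor. Many of those assignments will be wrong, and they can push modules over your 80% line. Selecting only KOfam calls won't help, since these carry that label too. Here is what I would do.

1. In the profile metadata you downloaded, identify all KOs whose threshold is not a number. Use that copy, because releases differ.

2. Take those KOs out of all 70 tables.

3. If your modules need any of them, run each profile against the sequences it was built from and use the lowest score as the bar for reinstatement. An e-value filter alone can let in superfamily members that do other jobs. Where you can't rescore, record the affected modules as unassessed.

4. For all other profiles, retain the hits that reach the supplied threshold.

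5. Get unfiltered search results, repeating the search if needed. For every protein left without a KO, gather hits with an e-value no greater than 1e-5 and a bit score of at least half the threshold. Make an assignment only if they are unanimous. Expect roughly a tenth more annotated genes. Without this step, your unfamiliar families could look less capable simply because their proteins are divergent.

6. Give each protein its accepted hit with the smallest e-value, recompute completeness, and apply your 80% rule.

Save the matrix before removal, after removal, and after recovery so you can see what moved. If a short module is surprisingly complete across unrelated families, look up the hits behind it.

The recovery cutoffs have only computational support and may not be optimal. Before claiming a pathway for a family, check the deciding genes' alignments, conserved domains, and neighbors.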